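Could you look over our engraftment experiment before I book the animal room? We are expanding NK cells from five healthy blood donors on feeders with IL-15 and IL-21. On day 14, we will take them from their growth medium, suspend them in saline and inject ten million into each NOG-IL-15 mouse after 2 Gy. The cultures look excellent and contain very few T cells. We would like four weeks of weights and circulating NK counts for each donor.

Those weight curves will reflect both radiation injury and the state of the injected cells. NK cells taken directly from cytokines arrive activated, release interferon-gamma and can cause weight loss within two days. With certain donors it is drastic, however few T cells remain, and a saline rinse gives the cells no time to settle.

Your most important change is to wash all five cultures on day 12 and return them to medium without IL-15, IL-21 or any other cytokine until day 14. This can prevent the reaction while preserving engraftment. Grow extra cells and recount viable ones before dosing. Against an unrested sample, look for reduced CD69 with retained CD16, NKp46, NKG2D and CD38.

Also replace 2 Gy, which is probably excessive for NOG-IL-15 mice, with 0.9 Gy on day 10. Take weights before irradiation, at transfer and then daily.

Support is limited and laboratories report mixed outcomes, so first try each donor alongside mice given radiation alone. If cell recipients still lose more weight, extend the rest towards four days as viability allows.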